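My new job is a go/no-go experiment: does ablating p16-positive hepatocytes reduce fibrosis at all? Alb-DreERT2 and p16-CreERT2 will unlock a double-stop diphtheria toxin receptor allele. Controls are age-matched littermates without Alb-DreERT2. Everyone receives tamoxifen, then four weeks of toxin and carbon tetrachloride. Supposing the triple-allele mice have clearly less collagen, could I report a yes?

One arm has an abundant cell type guarded by a single block. Blocks tend to be incomplete, and a sensitive response can turn the shortfall into a false result, provided it pushes towards the conclusion being drawn.

Here the remaining stop probably leaks, letting toxin injure ordinary hepatocytes in Alb-DreERT2 carriers. That adds fibrosis, which is why sizing a benefit, or interpreting harm, calls for controls with the broad driver and receptor allele.

But I'm asked only for a direction, and the supposed result is less collagen. The leak may well occur, yet it works against that finding and can't account for it. So I'll keep the planned controls, dose both groups identically and score blind. If the reduction is clear, I'll report a yes, without claiming to have measured the full benefit.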